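Inducible T7 RNA polymerase is used to test how well silenced yeast chromatin keeps transcription out. Protection is strong two hours after induction but looks feeble under continuous induction, possibly because the polymerase exploits brief openings over successive generations. Waiting makes an effective barrier appear poor.

The activation marker CD69 is used to rank T cell receptors. It builds towards a plateau, so a weak receptor can match a strong one by morning, although they differ at four hours. In both assays, the chosen timescale hides a real effect.

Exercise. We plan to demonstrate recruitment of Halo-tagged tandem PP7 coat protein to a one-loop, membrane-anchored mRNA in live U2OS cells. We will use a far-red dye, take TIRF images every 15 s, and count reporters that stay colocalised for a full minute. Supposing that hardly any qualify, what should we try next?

Solution. First examine the time over which success is judged. A process that runs its course sooner can be fully functional and still fail the test. A binding visit corresponds to the early protection or the early receptor difference, and the required minute corresponds to the prolonged incubation. We would undercount recruitment and might rebuild a working reporter. Unlike those cultures, however, the mRNAs share no starting signal, so we need frequent images instead of one early sample.

Tandem PP7 coat protein occupies a single loop for about 3.6 s on average in these cells, despite its nanomolar affinity in vitro. Why is unknown, but the loop is refilled repeatedly, and losing the signal usually just means dissociation.

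Keep the construct. Label with about 100 nM Halo ligand, and expose protein for 500 ms and RNA for 300 ms, every 2 s for five minutes. Accept any mRNA with at least one 8 s colocalisation. Expect about half to qualify, against almost none without loops. Measure dwell separately, with sub-second frames and no 8 s filter.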